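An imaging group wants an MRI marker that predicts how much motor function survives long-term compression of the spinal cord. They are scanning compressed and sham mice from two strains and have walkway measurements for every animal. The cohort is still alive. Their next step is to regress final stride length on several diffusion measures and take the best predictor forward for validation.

A quick fit to stride length could select a marker of pain, or label the better-preserved cords as more damaged. To see why, write a schematic model:

Stride loss = a × weakness + b × pain, with a and b positive.

Between strains, the difference is therefore a × Δweakness + b × Δpain. A less weak strain looks worse whenever its extra guarding outweighs its motor advantage. Stance width shares both causes, so it cannot separate them.

Two unknowns require further measurements. Track the pain term with fortnightly von Frey and tail flick tests, including in shams. Shrink b by unloading the paws in an endpoint swim, taking speed as distance over time during continuous swimming away from walls. Corroborate with accelerating rotarod, trained only at the end because exercise might change weakness itself.

Now divide each mouse's swim speed and rotarod time by its strain's sham mean, and fit the MRI measures to those scores. Model gait and sensitivity separately. The pain term rests on sparse evidence, so test whether a non-sedating analgesic lengthens strides.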